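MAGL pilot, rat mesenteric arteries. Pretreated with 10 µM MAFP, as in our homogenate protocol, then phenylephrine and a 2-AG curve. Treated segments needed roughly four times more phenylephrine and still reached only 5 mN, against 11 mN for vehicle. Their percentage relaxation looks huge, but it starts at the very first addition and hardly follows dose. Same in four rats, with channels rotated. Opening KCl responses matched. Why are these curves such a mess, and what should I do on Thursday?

Most likely 10 µM MAFP is relaxing the arteries itself, and the apparent 2-AG response is weak tone collapsing. Matched KCl responses and rotated channels argue against bad segments or hardware. MAFP inhibits many serine hydrolases, including FAAH and phospholipases A2, so a homogenate concentration can do much more than block MAGL in an intact artery. Accumulating endogenous 2-AG could contribute, but these curves can't show that.

On Thursday, I'd do the following:

- Drop to 30 nM MAFP for 40 minutes, and run the more selective JZL184 at 300 nM alongside if you can. Both can relax these arteries above those concentrations, and both bind covalently, so inhibition builds with time. KML29 is an alternative, as JZL184 is less potent against rat enzyme.
- Those thresholds are approximate, so first give contracted inhibitor and vehicle segments solvent additions only, for a full curve's duration. If the treated one fades more, lower the concentration.
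- Repeat KCl after incubation. A fall suggests general depression of contraction, while a preserved response points towards agonist signalling.
- Match precontraction between groups and require five minutes of stable tone. If phenylephrine won't hold even with vehicle, use U46619 in both. Extra constrictor can restore tension without removing the inhibitor's own effect.
- If you see no potentiation, incubate longer or check 2-AG hydrolysis in homogenates of treated arteries before raising the concentration.

If your MAFP came in methyl acetate, check that the vehicle matches, or evaporate it and redissolve. Dilute 2-AG just before use, since it isomerizes quickly in buffer. Don't count the existing four rats as evidence of potentiation, because the smaller starting tone inflates the percentages.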